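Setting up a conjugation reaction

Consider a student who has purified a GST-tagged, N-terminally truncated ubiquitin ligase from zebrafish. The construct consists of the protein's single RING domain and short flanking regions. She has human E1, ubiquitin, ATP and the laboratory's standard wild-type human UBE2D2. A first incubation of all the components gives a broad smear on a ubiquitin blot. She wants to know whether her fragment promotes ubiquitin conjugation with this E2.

Most people would begin by leaving out each component in turn, and here that is the right choice.

Such controls can mislead when an untested E2 is being credited with passing ubiquitin to a HECT ligase. A HECT domain has its own catalytic cysteine, and limited evidence indicates that truncated HUWE1 can make chains in the presence of an E2 variant that cannot be charged. That situation calls for a catalytically dead E2 and a thioester assay. This construct, however, is a lone RING domain. It forms no ubiquitin thioester and relies on the chemistry of the E2, which here is a well-established carrier. The ordinary procedure therefore answers the question.

1. Prepare a buffer of 50 mM Tris at pH 7.5, 50 mM sodium chloride and 10 mM magnesium chloride.

2. Assemble a complete reaction. Reasonable starting concentrations are 100 nM E1, 2.5 µM UBE2D2, 1 µM ligase and 20 µM ubiquitin.

3. Set up four matching tubes that will lack E1, E2, ligase or ATP, making up the volume with buffer. Include another with GST in place of the fusion protein.

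4. Start the reactions with 5 mM ATP, except in the tube meant to lack it. Incubate at 30 °C, sampling at zero, 15 and 60 minutes.

5. Stop each sample by heating it in reducing SDS sample buffer, which removes thioester-linked ubiquitin while preserving stable conjugates.

6. Separate the proteins and blot for ubiquitin, imaging all lanes at the same exposure.

7. Compare the complete reaction with the controls. Conjugates should accumulate over time and require E1, E2 and ATP. A few faint bands without ligase are unsurprising, since the E2 has some basal activity.

If the smear clearly exceeds both the ligase-free and GST controls, the student can conclude that her fragment promotes ubiquitin conjugation with UBE2D2 in vitro.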